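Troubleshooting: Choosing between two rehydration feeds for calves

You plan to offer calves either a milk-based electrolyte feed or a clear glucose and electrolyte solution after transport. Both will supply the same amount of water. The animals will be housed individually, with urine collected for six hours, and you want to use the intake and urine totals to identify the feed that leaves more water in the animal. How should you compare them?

Collect faeces too, because (intake − urine)/intake treats faecal water as retained and could favour the wrong feed. Milk drinks are partly malabsorbed and sometimes cause diarrhoea in people after long runs, but that does not establish what these feeds do in calves, so check directly.

Log each calf's droppings, their consistency and approximate mass over the same six hours, counting none as zero. Keep the ranking if the lower-urine feed's extra faeces are small beside its urine saving. If they rival it, measure and subtract faecal water, or report the comparison as unresolved.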